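A population geneticist may assume that dropping genome positions with missing calls merely improves data quality. However, positions that vary between individuals are the likeliest to have gaps, so strict filtering makes a population look more uniform than it is.

A molecular biologist may equally trust beads to recover all single-stranded DNA from 40% isopropanol. Most strands below 40 nucleotides remain unbound, and the recovered mixture is skewed towards long ones. Both cleanups select on a property of the material under study.

**Worked case.**

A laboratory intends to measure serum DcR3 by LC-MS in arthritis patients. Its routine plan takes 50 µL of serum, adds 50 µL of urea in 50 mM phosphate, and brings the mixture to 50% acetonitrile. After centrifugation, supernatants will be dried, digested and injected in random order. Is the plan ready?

This cleanup selects on solubility, and will reject any target that falls on the wrong side of its threshold. The pellet thus answers to the dropped positions and unbound strands. Added salt, by an unknown mechanism, lowers the solvent threshold for small proteins, while 50% acetonitrile removes albumin incompletely. DcR3 risks being both diminished and obscured.

Both diluent and percentage must change. Phosphate offers no window that clears albumin and spares the target, so substitute 50 µL of pure water and add 150 µL of acetonitrile to reach 60%. Remove the urea, as acetonitrile provides partial denaturation. Because the evidence is qualitative, immunoblot DcR3 in pellet and supernatant from pooled serum before committing patient samples.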